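Someone transfecting primary blood vessel cells would naturally assume that weak expression calls for more plasmid. Yet extra DNA helps inconsistently, probably because the cells detect it and mount an immune defence that suppresses the introduced gene. More generally, cells react to being prepared, and their reaction can pass for an inborn trait.

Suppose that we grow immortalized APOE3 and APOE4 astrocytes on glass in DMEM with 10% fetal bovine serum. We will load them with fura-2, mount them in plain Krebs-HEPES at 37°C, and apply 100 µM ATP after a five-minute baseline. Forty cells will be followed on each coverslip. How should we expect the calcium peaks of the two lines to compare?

Living cells meet new surroundings just before measurement, so the reading may include their adjustment to the change.

| Part | Vessel cells | Astrocytes |
|---|---|---|
| Routine step | Adding DNA | Removing serum |
| Probable trigger | Foreign material | Lost lipoproteins |
| Response | Expression falls | APOE3 peaks rise |
| False conclusion | The construct is weak | Genotype is irrelevant |

Expect similar peaks. The analogy cannot supply that direction, which is a fact about these lines. In serum, APOE4 peaks are about 2.5 times higher, but 2-5 minutes without it lifts APOE3 to match, while APOE4 barely moves.

The remedies also differ. Transfection needs its DNA, so the defence is inhibited, whereas here you can avoid the trigger. Keep 10% serum in the washes, bath and ATP solution, and allow 20-30 minutes in it after loading. Study withdrawal on separate coverslips, moved to saline five minutes before stimulation.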